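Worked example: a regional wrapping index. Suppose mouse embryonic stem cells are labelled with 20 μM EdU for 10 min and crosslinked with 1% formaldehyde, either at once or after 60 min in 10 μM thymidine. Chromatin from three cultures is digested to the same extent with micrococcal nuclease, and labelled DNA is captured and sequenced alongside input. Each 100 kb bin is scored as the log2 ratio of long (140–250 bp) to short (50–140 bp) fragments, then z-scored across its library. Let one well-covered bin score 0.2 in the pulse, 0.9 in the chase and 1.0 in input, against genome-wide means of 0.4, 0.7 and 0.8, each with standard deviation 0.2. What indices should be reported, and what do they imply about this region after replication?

I start by comparing the bin with its own library. The pulse gives (0.2 − 0.4)/0.2, the chase gives (0.9 − 0.7)/0.2, and input gives (1.0 − 0.8)/0.2.

Could standardising create an apparent change? A z-score can rise simply because the rest of the genome falls or the spread changes. Here, though, the standard deviations are identical and the raw score itself rises by 0.7, about a 1.6-fold increase in the long-to-short ratio. The genome mean rises by 0.3, about 1.2-fold. The region therefore gains an extra 0.4 log2 units, or about 1.3-fold, beyond the general shift.

I also wonder whether digestion or capture could be responsible. Digestion is matched, and pulse and chase undergo the same capture. Longer fragments may carry more EdU and be recovered more readily than in input, but a common length bias adds a constant to the log ratio, which centring removes. A local sequence bias should be much the same in pulse and chase. To explain the change, a bias would need to be specific to both this region and one time point, and I see no reason to expect one that large.

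I would report indices of −1 for the pulse, +1 for the chase and +1 for input. Just after replication, the region is richer in short fragments than the average newly replicated bin. Within the hour, it reaches its usual standing of one standard deviation above average, consistent with initially less complete wrapping or assembly followed by greater than average maturation. Matching indices mean that its relative position is restored. They do not establish identical absolute wrapping, so I would give the raw scores of 0.2, 0.9 and 1.0 alongside them.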